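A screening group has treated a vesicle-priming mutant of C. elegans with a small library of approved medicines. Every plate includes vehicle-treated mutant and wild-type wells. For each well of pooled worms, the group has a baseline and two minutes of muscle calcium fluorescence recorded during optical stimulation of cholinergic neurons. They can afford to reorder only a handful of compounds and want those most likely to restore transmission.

In pooled muscle calcium recordings, a severe priming defect can leave the peak normal while making the signal fade earlier. Increased muscle excitability probably explains the preserved peak.

**Question 1. What should be measured in each well?**

Measure how well the response lasts, since peak height may offer no deficit to rescue. Remove the blue-light offset, compute N(t) = ΔF(t)/ΔF(peak), and average it late in stimulation. Start with 90–120 seconds, adjust for the best separation of pilot controls relative to scatter, then fix the window.

**Question 2. Which compounds should be reordered?**

Using that average, calculate rescue = (treated mutant − vehicle mutant)/(vehicle wild type − vehicle mutant). Choose compounds that reproducibly move toward wild type, for example by more than three standard deviations of the vehicle mutant wells. Neither the index nor this threshold has been validated, so test both on fresh controls.

**Question 3. What could produce a false hit?**

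A weak or delayed response can look sustained after normalisation. Inspect amplitude and time to peak before ordering anything.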